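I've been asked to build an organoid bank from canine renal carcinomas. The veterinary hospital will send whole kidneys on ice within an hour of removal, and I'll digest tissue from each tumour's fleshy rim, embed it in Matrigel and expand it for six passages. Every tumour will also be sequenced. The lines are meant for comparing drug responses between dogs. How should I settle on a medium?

The obvious fear is tissue dying in transit, but an hour on ice should cost me little. I'm more interested in that rim, which will probably bring healthy epithelium along, so that two populations share one medium for months.

Whenever that happens, the recipe helps decide which population lasts. An ingredient that benefits only the unwanted cells gives them an advantage that compounds at every split. Sequencing won't reliably identify it, since a list of mutations doesn't measure what cells need.

Here the unwanted cells would be tubular epithelium, and I could end up banking healthy dog kidney and reporting its drug responses as a cancer's.

Adult human renal carcinoma gives me a lead. Those organoids generally need EGF, although VHL loss suggests they could supply their own ligands. They form without A83-01 or R-spondin1, both of which help normal kidney. So for human tumours one keeps EGF and drops those two. The reason is unknown, and for dogs it's only a suspicion.

I'll therefore make a rich medium and versions lacking one factor each, and plate equal cell numbers from several tumours and their adjacent normal kidney in all of them. At two weeks I'll note morphology and divide each organoid count by that sample's count in rich medium. Factors go if the tumour ratio stays near one, especially where the normal ratio falls. Then I'll test the combined omissions over several passages, and match mutations and copy number to the parent tumour before banking.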